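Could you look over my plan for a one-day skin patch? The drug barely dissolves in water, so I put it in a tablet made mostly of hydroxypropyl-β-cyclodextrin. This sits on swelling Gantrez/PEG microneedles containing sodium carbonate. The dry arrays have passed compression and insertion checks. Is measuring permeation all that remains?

First confirm that the needles come out whole. Concentrated hydroxypropyl-β-cyclodextrin can make this gel leave its tips in skin within 24 hours, which dry checks cannot predict. Start instead with citric-acid-crosslinked PVA/PVP. The evidence is limited, so test each candidate gel in skin under your actual tablet for the full day, alongside tablets with glucose replacing cyclodextrin. Before wiping, inspect arrays and skin under magnification. If tips detach only with cyclodextrin, change the gel. Compare permeation only among pairs that stay intact.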